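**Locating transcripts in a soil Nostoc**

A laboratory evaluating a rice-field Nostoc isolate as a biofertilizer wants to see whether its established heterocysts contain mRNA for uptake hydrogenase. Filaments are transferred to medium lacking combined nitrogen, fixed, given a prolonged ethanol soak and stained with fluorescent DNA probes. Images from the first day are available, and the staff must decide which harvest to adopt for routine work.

Choose the harvest only after following the isolate well beyond envelope completion, even if a sample along the way is entirely negative. Older heterocysts are not necessarily harder to label. In Anabaena, extended ethanol treatment permits labeling for roughly the first 20 hours, fails around 24, and can work again on mature cells around 48. An envelope that grows leakier with age is the probable explanation.

That pattern is known from a single strain and protocol, so it must be tested in Nostoc. Harvest every few hours across maturation and continue for at least two days, or longer if development is slow. At each harvest, include a ribosomal RNA probe to assess entry and unprobed filaments to establish background for each stage.

Score cells with faded pigment and thick envelopes as mature, whether or not they label. Late fluorescence alone does not identify a new proheterocyst. Adopt a time when mature cells admit the control probe, and state what fraction do so, since they may be unrepresentative. Confirm apparent absences of the message using extracted RNA.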